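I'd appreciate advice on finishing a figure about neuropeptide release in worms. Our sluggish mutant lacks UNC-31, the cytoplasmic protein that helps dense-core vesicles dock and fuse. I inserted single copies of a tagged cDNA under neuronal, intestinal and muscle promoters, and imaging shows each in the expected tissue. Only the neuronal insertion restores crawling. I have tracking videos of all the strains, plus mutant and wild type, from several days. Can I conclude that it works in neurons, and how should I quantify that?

Most people would compare crawling speeds and place the function in the tissue that rescues, and that is right here.

That reasoning becomes risky when the restored protein travels inside the secretory pathway, as peptide convertases do. They can occasionally rescue from a tissue that makes none of their known substrates, possibly after export. Labs disagree on how widely this happens, so with such an enzyme you would check for yourself using extra tissues and targeted knockouts. UNC-31, however, sits on the cytoplasmic side of the vesicle. The peptides leave and it stays behind, so it acts where you expressed it.

Go ahead with your videos. Measure speed over the same interval for every animal, blind to genotype, and average by plate. Compare each insertion with the mutant, accounting for recording day and multiple comparisons. Plot the plate means, and give recovery as (transgenic speed − mutant speed)/(wild-type speed − mutant speed), with a confidence interval. Put the expression images alongside, and state that UNC-31 acting in neurons is sufficient to restore crawling.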